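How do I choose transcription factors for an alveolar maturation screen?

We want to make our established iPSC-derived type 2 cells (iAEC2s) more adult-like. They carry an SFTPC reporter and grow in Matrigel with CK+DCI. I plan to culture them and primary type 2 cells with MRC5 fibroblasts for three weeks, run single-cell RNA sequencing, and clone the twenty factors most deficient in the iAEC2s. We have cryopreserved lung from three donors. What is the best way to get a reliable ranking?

Expression differences between cultures reflect how each responds to its surroundings. The MRC5 fibroblasts that sustain primary cells can reduce SFTPC and NKX2-1 in iAEC2s within a week and make a subset transitional and KRT17-positive. Your ranking could therefore select factors that merely undo coculture. Build it from feeder-free iAEC2s, plated later because they reach confluence about three times sooner.

1. Pilot the growth rates, since these timings are working values. Also measure SFTPC and KRT17 after a week with and without feeders, as the evidence is limited to one iPSC line, fibroblast line and medium.
2. At 21 days before capture, combine 5,000 sorted primary cells and 50,000 fibroblasts per 24-well insert in 100 µL of 1:1 Matrigel and medium. Do not passage them, because that lowers SFTPC.
3. At seven days before capture, plate dissociated iAEC2s alone in droplets at 400 cells/µL. As a format control, seed feeder-free inserts with 10,000 cells in 100 µL of the 1:1 mixture.
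4. Give CK+DCI every other day, with 500 µL under each insert.
5. Harvest together at similar confluence. That day, isolate uncultured type 2 cells from the same donors' frozen tissue, because culture itself suppresses maturation and immune genes.
6. Sort live cells, adding EPCAM selection for cocultures. Check that feeder-free iAEC2s remain reporter-positive, typically above 95%, but do not gate on the reporter, which would hide drift.
7. Inspect for SFTPC-low clusters high in KRT17, KRT8 and CLDN4. Calculate Pearson correlations between samples over about 3,000 variable genes. Score maturation within cell cycle phases, since iAEC2s divide much more and maturation falls as proliferation rises.

Then prioritize factors that remain low in feeder-free iAEC2s within matching phases, consulting both primary references. State that feeders and duration still differ, so some candidates may reflect culture rather than origin.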